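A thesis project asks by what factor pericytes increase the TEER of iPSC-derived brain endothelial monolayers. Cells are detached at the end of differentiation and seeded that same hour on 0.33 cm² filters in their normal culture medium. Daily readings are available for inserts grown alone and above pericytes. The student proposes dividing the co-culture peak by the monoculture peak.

Resistance develops as detached cells attach, spread and seal. Let well-plated cells reach B, and let plating stress leave a fraction f, so monocultures read fB. If pericytes repair the damage and enhance tightness by g, co-cultures read gB. The ratio is then g/f.

Without ROCK inhibitor, f can be about one half, making g = 1 look like doubling. To bring f toward one, seed even fresh cells with 10 µM Y-27632, removing it after 24 hours, before co-culture. Evidence for that fraction is narrow, so estimate yours by dividing untreated by treated monoculture peaks.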